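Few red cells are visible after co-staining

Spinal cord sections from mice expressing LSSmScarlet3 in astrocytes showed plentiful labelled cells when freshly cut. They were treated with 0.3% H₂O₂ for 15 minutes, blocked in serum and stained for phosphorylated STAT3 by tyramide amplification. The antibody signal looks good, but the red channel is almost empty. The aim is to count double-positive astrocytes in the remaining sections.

Large Stokes shift red proteins can lose all their fluorescence in even this mild peroxide block. The chemical stability of LSSmScarlet3 does not protect it, and no weaker dose is known to be safe.

Stain fresh sections without peroxide. After three 5-minute PBS washes and an hour in 5% normal serum with 0.3% Triton X-100, apply the primary and then a far-red fluorescent secondary.

Where amplification is essential, omit the peroxide block and check background using tyramide without HRP conjugate. Develop briefly and test reporter survival, as the buffer supplies about 0.0015–0.003% peroxide. If blocking proves necessary, photograph the reporter first and register the images, or use a validated reporter antibody from a different species than the STAT3 primary. That antibody may also rescue the treated sections. Do not count their surviving red cells, which will favour strong expressers.

Confirm the fix on matched fields at identical settings, alongside a buffer-only section. Retention is post-stain divided by pre-stain intensity, each background-subtracted. Dim astrocytes should remain detectable.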